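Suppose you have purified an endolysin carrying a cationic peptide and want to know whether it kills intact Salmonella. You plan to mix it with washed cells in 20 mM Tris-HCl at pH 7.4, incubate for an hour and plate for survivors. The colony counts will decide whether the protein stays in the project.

**1. Would unchanged counts justify dropping it?**

No. A fusion can appear inactive for 12 hours in that buffer, yet kill in HEPES at the same pH or in Tris at pH 8.0. One hour can also be too early. The buffer effect is known for only one fusion against one *S.* Enteritidis strain, so check for it in yours.

**2. What should you run?**

Suspend about a million washed cells per mL in 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0. Add 20 µM enzyme with little salt carryover, and give matching controls an equal volume of enzyme-free storage buffer. Incubate at 37°C and plate at 0, 3, 6 and 12 hours. Calculate log10(control count/treated count), excluding conditions where controls die.

**3. What would killing only in HEPES mean?**

It would show that the protein is active and that conditions matter, while leaving the cause unsettled. Confirm it in independent cultures, then keep the protein and test it in its intended formulation.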